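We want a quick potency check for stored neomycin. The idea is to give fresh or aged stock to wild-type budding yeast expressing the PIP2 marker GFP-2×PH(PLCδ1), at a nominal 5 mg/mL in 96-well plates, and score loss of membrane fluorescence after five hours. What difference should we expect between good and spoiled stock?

You'd be grading something by its share of a resource that another party also claims. Such grades can sit at the floor regardless of quality. Transcript-scoring programs have this difficulty: a correct sequence gets bottom marks, just like a faulty one, when a longer sequence is assigned its supporting reads.

In your wells, PIP2 is the resource and the marker is probably the dominant claimant. Even active neomycin leaves membrane labeling essentially intact under these conditions. Expect little difference, with good stock looking spoiled.

To get a displacement readout, bring PIP2 down partway with myristoylated p110α, which converts it to PIP3. Grow cells in raffinose, then induce with 2% galactose during the five-hour treatment, making sure that drug-free cells show intermediate labeling. Fresh stock should reduce labeling more in this strain than in a kinase-dead control. This isn't a validated potency assay, so establish a dilution curve before judging aged stock. Cross-check by growth on galactose with 2–5 mg/mL drug, where good stock should preferentially inhibit cells expressing the milder, soluble p110α.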